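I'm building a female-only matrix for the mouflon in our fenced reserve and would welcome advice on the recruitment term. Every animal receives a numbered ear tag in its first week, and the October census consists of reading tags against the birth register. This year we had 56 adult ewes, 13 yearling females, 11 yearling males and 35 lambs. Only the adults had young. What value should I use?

The usual approach applies lambs per ewe to adults, and it runs low when yearlings of either sex are mistaken for ewes. Your ages come from tags and a birth register, so that error is absent and you can proceed normally.

Use 35 / 56 = 0.625 lambs per adult ewe, or about 0.31 female lambs at an even sex ratio. Multiply this by the modeled adult females alive at the same October census as the lambs. Leave yearlings out of both the denominator and that multiplication, since they never diluted your ratio.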